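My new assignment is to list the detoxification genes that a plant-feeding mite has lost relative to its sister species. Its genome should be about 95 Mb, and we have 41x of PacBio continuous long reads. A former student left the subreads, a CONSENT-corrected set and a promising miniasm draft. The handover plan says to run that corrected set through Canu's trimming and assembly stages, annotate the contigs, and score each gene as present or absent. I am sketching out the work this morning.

Missing sequence would look exactly like gene loss. Letting CONSENT stand in for Canu's correction could drop about a third of this assembly and reduce contiguity tenfold or worse, regardless of that promising draft.

I will run all of Canu from the subreads. I will also assemble them uncorrected with miniasm and polish, because the student's correction may have fragmented that draft too. The risk is thinly documented, and small or simulated trials can mislead, so I will compare the real assemblies for contiguity, accuracy and length near 95 Mb before scoring absences.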